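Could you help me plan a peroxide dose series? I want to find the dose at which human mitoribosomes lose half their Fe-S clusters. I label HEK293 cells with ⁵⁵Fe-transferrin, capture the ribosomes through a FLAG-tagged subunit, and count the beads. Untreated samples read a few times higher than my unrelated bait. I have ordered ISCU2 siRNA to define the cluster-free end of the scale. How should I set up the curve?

Change your zero first. ISCU2-depleted cells act iron-starved and overload their mitochondria, so bead counts may rise even as clusters disappear, distorting your whole scale. Instead, deplete the ligating subunits for every cluster, keeping the tag on a nonligating subunit. Confirm similar lysate ⁵⁵Fe per milligram across conditions, divide bead counts by input protein, and blot for bait and partners. Use that value as zero if it approaches the unrelated bait. Evidence is limited and results vary between labs, so pilot lysate iron and control beads under ISCU2 knockdown before using it.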